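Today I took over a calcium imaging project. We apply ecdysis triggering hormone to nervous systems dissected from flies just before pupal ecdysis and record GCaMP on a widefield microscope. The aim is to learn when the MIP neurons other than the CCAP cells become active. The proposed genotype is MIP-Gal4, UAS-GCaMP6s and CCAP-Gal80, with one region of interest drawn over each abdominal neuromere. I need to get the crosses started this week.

A region covering a whole neuromere collects light from every cell that makes GCaMP. The genetics therefore has to do all the separating, and I doubt this genotype will. CCAP-Gal80 lets some MIP-Gal4 activity through in the CCAP neurons of neuromeres 1–4. Those neurons drive the start of ecdysis, so their signal could appear just when I am most interested, and I would assign it to the wrong cells.

The promoter's name tells me roughly where Gal80 is made. It does not tell me whether the amount is enough for my driver. A promoter from another gene in the same cells can do better.

First, I will write out what the unwanted cells express in each segment. In 1–4 they have both bursicon subunits as well as CCAP, MIP and allatostatin CC. In 8–9, the CCAP/MIP cells are mapped without bursicon.

Second, I will cross in Pburs-Gal80, with Burs-Gal80 as the broader alternative. Either suppresses MIP-Gal4 in 1–4, and this choice should do most to clean up the anterior traces.

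Third, I will expect the posterior CCAP cells to keep their GCaMP. I can identify them and analyze them separately, or try CCAP-Gal80 and Pburs-Gal80 together. That combination is untested and would need validation.

Fourth, I will check every candidate with MIP-Gal4 and UAS-mCD8-GFP at my dissection age, staining for GFP and CCAP along the entire cord. Excluded cells must contain peptide but no GFP, and my target cells must remain labeled. The evidence for the ranking is qualitative and comes from wandering larvae. A clean result against CCAP-Gal4 would not settle it for my driver.

Finally, I will record with each Gal80 and with none, then fix and stain the imaged preparations. If a burst disappears with one line, I will check which cells lost the indicator before naming its source.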